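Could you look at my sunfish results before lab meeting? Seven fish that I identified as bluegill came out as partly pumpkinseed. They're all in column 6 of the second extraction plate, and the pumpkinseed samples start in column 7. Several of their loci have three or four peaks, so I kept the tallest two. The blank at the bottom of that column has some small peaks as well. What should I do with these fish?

Treat the seven as probably contaminated, and don't call them hybrids. A diploid hybrid has at most two alleles per locus, so extra peaks, a dirty blank and neighbouring pumpkinseeds point strongly to carryover from column 7.

1. Set their genotypes to missing, because keeping the tallest two peaks from a mixture can create a false hybrid. Hold anything else on that plate with extra peaks too.

2. Before the meeting, compare the extra alleles and the blank's peaks with the column 7 fish in the same rows. Matches would all but confirm it. Check column 7 for bluegill alleles as well.

3. Re-extract the seven from tissue in separate tubes with clean tools and a new blank. Amplify old and new extracts together with a no-template control. If only the old ones are mixed, the extraction plate was contaminated. If both are clean, it happened during PCR or loading.

4. If fresh extracts are still mixed and the blanks are clean, the clips themselves may be contaminated, so use rinsed or internal tissue, or drop those fish.

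These species do hybridise, so accept any fish that remains admixed with a clean profile. For lab meeting, I'd say, "Seven samples show probable cross-contamination and are excluded pending re-extraction."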